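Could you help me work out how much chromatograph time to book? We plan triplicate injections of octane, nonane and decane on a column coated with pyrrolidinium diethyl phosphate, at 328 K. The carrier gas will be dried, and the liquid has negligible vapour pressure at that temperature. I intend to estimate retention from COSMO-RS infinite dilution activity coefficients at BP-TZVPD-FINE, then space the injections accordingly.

Most people would ask about losing the coating during a long session, but its negligible vapour pressure settles that. I would look at how the timetable depends on an absolute prediction from the most sophisticated setting available. Where detailed calculations feed an approximate model, extra detail can shift the answer without bringing it nearer the truth.

Here the approximate part describes interactions between molecules, and it probably limits accuracy more than the quantum chemistry does. In this kind of liquid, FINE can overestimate alkane activity coefficients about tenfold, with long chains worst. Retention due to dissolution varies inversely with the coefficient, so an expected two minutes beyond the dead time could become twenty. Peaks would spill into later runs and your booking would be too short.

Draft the schedule with BP-SVP-AM1. Although cheapest, it tends to be nearest for hydrocarbons, and its remaining underestimate should leave you spare time. BP-TZVP underestimates more and would waste hours. Keep FINE for any alcohols, ketones or ethers you add, as it does best with those families.

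Use AM1 geometries with BP/SVP COSMO single points, and make sure coefficients from separate ions are halved exactly once. Other labs' experience is mixed, so inject decane alone first, wait for its peak, and compare the retention with all three levels before you confirm the booking.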